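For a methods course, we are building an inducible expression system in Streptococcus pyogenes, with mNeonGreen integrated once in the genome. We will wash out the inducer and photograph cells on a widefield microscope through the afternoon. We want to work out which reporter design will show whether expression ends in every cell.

First require visible cells, because fading can only be measured from a signal above background. That excludes the usual ssrA degradation tag, ASV, which leaves this organism nearly dark.

Next, once synthesis ends, degradation gives F(t) = F(0)exp(−kt). Halving within three hours therefore requires k ≈ ln(2)/3, or 0.23 per hour. Untagged mNeonGreen falls far short. The supposedly stable LDD ending on the species' own tag roughly meets this requirement and remains visible, so choose it.

These properties are established only narrowly. Check brightness against promoterless cells and k by blocking translation.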